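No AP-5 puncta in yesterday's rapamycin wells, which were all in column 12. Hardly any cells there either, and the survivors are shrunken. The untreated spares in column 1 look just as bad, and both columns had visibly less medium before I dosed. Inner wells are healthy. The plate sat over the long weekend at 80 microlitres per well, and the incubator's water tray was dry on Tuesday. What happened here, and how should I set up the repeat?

Your edge wells evaporated, concentrating the medium and killing the cells. Untreated column 1 suffered equally, so this tells you nothing about rapamycin or AP-5. For the repeat:

1. Refill the tray with sterile water and check it before weekends.
2. Assuming a 96-well plate, seed fresh cells in the inner 60 wells and fill the perimeter with 200 microlitres of PBS.
3. Use 150 to 200 microlitres of medium, ideally seeding one or two days before dosing.
4. Scatter rapamycin and vehicle wells across columns, adding starved wells as a positive control for puncta.
5. Check volumes and cell health before dosing.

If yesterday's healthy inner wells are still live and untreated, use a few to pilot the staining.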